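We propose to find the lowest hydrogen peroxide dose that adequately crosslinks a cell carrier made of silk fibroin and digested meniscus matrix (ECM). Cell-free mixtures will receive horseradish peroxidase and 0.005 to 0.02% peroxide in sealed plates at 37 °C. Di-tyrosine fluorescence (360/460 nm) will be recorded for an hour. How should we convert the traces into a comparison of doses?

Evaporation is the obvious worry, but your plates are sealed. My concern is that the tissue being measured sits in a reactive chemical. Processing can change a specimen's own light, and the change gets credited to the target. Cochleae stored for weeks in the clearing solvent dibenzyl ether, for instance, develop a glow that mimics staining, for unknown reasons.

Your ECM happens to shift the other way, which could make higher doses look less effective than they are. With enzyme and peroxide together, its fluorescence falls for about ten minutes, and further at higher doses. Pre-peroxide baselines and no-peroxide controls both miss this.

Please add ECM-only and silk-only wells with both reagents at every dose, read at least every five minutes. Zero ECM at the bottom of its dip, reporting the drop separately, and zero the others at the start. Compare each blend with its summed components, without assuming that they add.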